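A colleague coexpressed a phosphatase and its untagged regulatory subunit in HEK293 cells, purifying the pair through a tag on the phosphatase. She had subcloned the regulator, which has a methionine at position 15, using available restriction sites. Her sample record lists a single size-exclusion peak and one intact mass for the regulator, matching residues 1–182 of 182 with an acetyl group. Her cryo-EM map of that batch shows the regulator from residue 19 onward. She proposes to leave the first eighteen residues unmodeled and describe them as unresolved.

Her proposal is sound. Absent density at an N-terminus deserves suspicion when an untagged subunit is recovered through its partner and nobody has established where the chain begins. Bases carried over in cloning may then favor a later start, giving a shortened protein that assembles well and looks, in a map, just like one with a mobile end.

Here the imaged batch has a single regulator mass, and it matches the complete chain. Starting at methionine 15 would remove fourteen residues, or about 1.5 kDa at 0.11 kDa each, which intact mass measurement would readily show. The residues are present, so recloning and building a deletion control would add nothing to this interpretation.

She should build from residue 19, as far as the density supports, and refine and validate as usual. The deposited sample sequence should include all 182 residues, with the first eighteen left without coordinates. Her paper can cite the mass and say that this segment is present but unresolved, probably because it is mobile under these conditions.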